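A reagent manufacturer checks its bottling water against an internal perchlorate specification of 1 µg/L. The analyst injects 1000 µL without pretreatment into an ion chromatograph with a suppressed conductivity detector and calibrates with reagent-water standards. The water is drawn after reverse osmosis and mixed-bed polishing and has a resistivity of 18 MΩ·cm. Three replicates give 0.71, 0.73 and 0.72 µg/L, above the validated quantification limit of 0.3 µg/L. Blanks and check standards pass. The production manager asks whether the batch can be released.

**When can a reading like this hide an exceedance?**

It can when tap-water levels of chloride, sulfate and other anions distort perchlorate's peak in large injections, lowering results by up to about half. Laboratories differ on this, so check such waters with a 1 µg/L spike.

**Does that apply here?**

It does not. At 18 MΩ·cm, the water holds practically no ions and already matches the standards.

**What should the analyst report?**

The analyst should report 0.72 µg/L as measured, without correction or cleanup. The batch meets the specification.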